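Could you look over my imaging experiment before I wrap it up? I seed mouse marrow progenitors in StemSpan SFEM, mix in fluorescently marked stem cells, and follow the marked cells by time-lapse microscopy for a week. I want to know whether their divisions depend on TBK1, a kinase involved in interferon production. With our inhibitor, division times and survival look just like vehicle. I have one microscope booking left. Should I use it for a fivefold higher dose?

Your cells are sitting in SFEM, which contains albumin. There they differentiate and release inflammatory cytokines that may replace the signal you blocked, however much drug you add. Use the booking to image vehicle and inhibitor in both SFEM and albumin-free polyvinyl alcohol (PVA) medium, which keeps those cytokines low. Split each mouse's cells four ways, finish with absolute stem cell counts, and compare inhibitor-to-vehicle ratios between media. A lower ratio in PVA means SFEM was understating the drug's effect. TBK1 may prove unnecessary in both, but your present movies cannot establish that.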